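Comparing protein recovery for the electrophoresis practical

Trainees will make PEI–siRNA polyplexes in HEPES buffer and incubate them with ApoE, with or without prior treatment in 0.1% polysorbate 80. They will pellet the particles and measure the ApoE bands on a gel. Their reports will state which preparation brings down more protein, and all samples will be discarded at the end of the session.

This precoat causes trouble when band strength is used to choose a delivery formulation, because it increases ApoE on the gel while abolishing uptake in serum-free glioma cells. Here the question ends at protein recovery, which the gel measures directly. Follow the ordinary procedure.

1. Use equal amounts of polymer, siRNA and ApoE in both preparations, so that the precoat is the only difference.
2. Prepare matching ApoE tubes without polyplexes, because protein can sediment or stick to plastic by itself.
3. Spin and wash every tube identically, so that unbound protein is removed to the same extent.
4. Dissolve the pellets in equal volumes of sample buffer and load equal portions, so that the lanes can be compared.
5. Run known amounts of ApoE alongside them to identify the band and confirm that staining is in its linear range.
6. Subtract the matching blanks and compare replicates to distinguish a difference from handling variation.

Expect more ApoE with the precoat. Report the difference as protein recovered in buffer, with no cell assay required.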